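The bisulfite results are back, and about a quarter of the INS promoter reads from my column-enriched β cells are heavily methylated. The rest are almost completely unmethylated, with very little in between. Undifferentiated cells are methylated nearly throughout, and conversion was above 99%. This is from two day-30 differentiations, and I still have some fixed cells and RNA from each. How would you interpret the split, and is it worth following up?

The split most likely reflects a mixed population: β cells with an unmethylated INS promoter, plus progenitors or enterochromaffin-like cells carried through the column. Roughly 75% purity is ordinary, and your controls argue against a conversion artifact.

It merits one quick follow-up. Stain each batch's fixed cells for C-peptide and somatostatin, since δ cells can follow β cells through CD49a enrichment, though this varies between labs. Use NKX6.1, SOX9 and SLC18A1 to identify other passengers, and compare with that batch's reads. If about a quarter lack C-peptide, you have your likely explanation, though δ cells aren't necessarily methylated at INS. A second column pass should help, but may retain δ cells. Bulk RNA can't give proportions, so save it.

If nearly all are C-peptide-positive, check PCR bias with known methylated and unmethylated DNA mixtures, pooling replicate reactions. Then sequence sorted C-peptide-positive cells. Only if the split persists would I pursue delayed or allele-specific demethylation.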